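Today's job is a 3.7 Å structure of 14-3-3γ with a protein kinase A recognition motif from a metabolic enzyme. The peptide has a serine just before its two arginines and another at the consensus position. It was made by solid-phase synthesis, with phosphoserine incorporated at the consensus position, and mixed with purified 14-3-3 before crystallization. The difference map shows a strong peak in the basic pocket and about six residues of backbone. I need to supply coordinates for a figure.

A hasty model can get both the phosphorylated residue and the chain direction wrong when a 14-3-3 fusion is co-expressed with kinase. There, a linker serine preceding the arginines can apparently gain a phosphate and bind backwards. My peptide, however, was synthesized with one phosphate at a defined position. Its earlier serine never met a kinase, and there is no tether to trace. I will therefore use a known complex as my guide, place the consensus phosphoserine in the pocket in the usual direction, refine, and keep only the residues that omit density supports.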